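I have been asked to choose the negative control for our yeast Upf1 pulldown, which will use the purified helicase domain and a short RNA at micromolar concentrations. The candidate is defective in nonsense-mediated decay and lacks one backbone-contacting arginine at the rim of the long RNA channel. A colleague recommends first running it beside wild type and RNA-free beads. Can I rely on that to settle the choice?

Without that comparison, I risk a negative control that binds. Human UPF1 R843C can give a nearly wild-type band as an isolated domain despite its strong cellular effect. That is my opening guess for yeast too, though not every lab sees it even with the human protein.

The check does settle the choice for the RNA, buffer and concentrations I test. Comparing affinities would take Kd measurements. I will run the samples together, calculate recovery relative to input, and accept the candidate only if it drops to the RNA-free level.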